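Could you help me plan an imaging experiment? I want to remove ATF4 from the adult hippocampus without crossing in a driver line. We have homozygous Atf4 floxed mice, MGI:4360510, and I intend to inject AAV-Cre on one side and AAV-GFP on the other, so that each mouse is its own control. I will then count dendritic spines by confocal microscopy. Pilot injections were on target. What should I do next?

Pause the injections, because both hemispheres probably lack ATF4 already. This allele reportedly behaves as a null without Cre, its cassette having disrupted the exon 1 splice donor. Viral delivery cannot avoid an inherited defect.

The protein evidence is limited to sensory ganglia, so test your mice. Sequence the insertion boundaries, breed wild-type and homozygous littermates from heterozygotes, and compare ATF4 in their cultured hippocampal neurons after thapsigargin, without Cre. If wild types respond and homozygotes stay blank, use local knockdown in wild-type mice or inject a different, validated line.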